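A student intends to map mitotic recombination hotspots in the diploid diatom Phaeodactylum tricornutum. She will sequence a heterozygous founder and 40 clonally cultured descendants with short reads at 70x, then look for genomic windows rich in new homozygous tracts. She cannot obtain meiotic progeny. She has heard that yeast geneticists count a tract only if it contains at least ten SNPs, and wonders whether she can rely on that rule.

Question 1. What could go wrong if she counts every tract?

Answer. In the yeast hybrid S288c/YJM789, tracts below ten SNPs, and especially those with two or three, sometimes contain calls that clash with spore genotypes from the same line. Depth like hers and careful mapping do not eliminate the problem. Tracts with at least ten are upheld. Should her diatom data behave likewise, a cluster of doubtful short tracts could pass for a hotspot.

Question 2. How much confidence does the rule deserve?

Answer. It is a sensible place to start. Its backing comes from a single yeast hybrid analysed in a single way, so the right number for a diatom could be higher or lower, and other filters might serve just as well. It also has a definite cost, which is the loss of every real event spanning nine markers or fewer. Because it counts SNPs, a tract under 100 bp can pass in a dense region while a much longer one fails in a sparse region. She must allow for marker density when comparing windows.

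Question 3. How should she proceed?

Answer. She should record the SNP count of each new tract, draw maps with minima of two and ten, and note which hotspots depend on the choice. To calibrate the rule, she should select about ten short tracts and a few longer ones, including some from any peaks that vanish at ten. Lacking meiotic progeny, she can Sanger sequence each locus in the descendant and the founder. True loss appears as a double peak in the founder that becomes a single peak in the descendant. One conflicting site is not enough to reject an entire tract.

Verified short tracts can be counted, but lowering the minimum across the genome requires a larger validation set. She should call hotspots from tracts of ten or more SNPs plus those verified, state that criterion, and display the other short tracts on a separate candidate track.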